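Six days in artificial saliva can give peptide-coated tooth enamel a layer of hard, aligned crystals. A concentrated calcium phosphate bath, chosen to hurry things along, can leave coated and bare teeth equally disordered, probably because mineral precipitates regardless of the surface.

Structures folded from DNA also have their limits. Some sulfur substitution in the DNA shields them from digestive enzymes in serum, but a great deal leaves them misfolded and vulnerable, perhaps by loosening base pairs. In each case, the strongest treatment misses a peak that lies at moderate strength.

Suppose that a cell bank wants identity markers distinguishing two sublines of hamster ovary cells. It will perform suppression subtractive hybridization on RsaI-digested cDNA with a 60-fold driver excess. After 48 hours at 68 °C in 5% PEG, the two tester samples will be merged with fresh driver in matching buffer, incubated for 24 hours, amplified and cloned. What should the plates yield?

A preparatory stage has been stretched far in pursuit of quality, which risks passing the point where anything useful emerges. Duration takes the place of bath strength or sulfur content, although the mechanism differs. Two days of annealing leaves too few single strands to build the hybrids with both adapters that PCR requires. Fresh driver carries no adapters and cannot replace them. Expect few or no genuine inserts, which could make distinct sublines seem identical.

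The bank need not settle for a milder treatment, as the enamel grower does. Going beyond roughly 18 hours endangers the whole library at constant PEG, but improves enrichment when the second hybridization is accelerated. Merge without denaturing and raise PEG to 15% of the final volume, counting any added driver. If that is impossible, shorten the first step to about 8 hours.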